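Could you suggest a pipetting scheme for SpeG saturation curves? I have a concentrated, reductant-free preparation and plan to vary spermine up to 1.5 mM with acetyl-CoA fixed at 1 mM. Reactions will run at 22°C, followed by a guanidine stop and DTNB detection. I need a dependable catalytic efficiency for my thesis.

Most people would mix the substrates and add enzyme diluted in plain buffer. With SpeG, that risks a falsely low efficiency, by around three orders of magnitude, and an S-shaped spermine curve. Spermine also occupies an allosteric site and seems to prepare the enzyme for turnover.

Instead, include spermine whenever you dilute the protein, and count what carries over. Hold the enzyme at each test concentration, lengthening the hold until rates stabilize, then initiate with acetyl-CoA. The mechanism is unproven, so measure the benefit against an otherwise matched series started with spermine-free enzyme.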